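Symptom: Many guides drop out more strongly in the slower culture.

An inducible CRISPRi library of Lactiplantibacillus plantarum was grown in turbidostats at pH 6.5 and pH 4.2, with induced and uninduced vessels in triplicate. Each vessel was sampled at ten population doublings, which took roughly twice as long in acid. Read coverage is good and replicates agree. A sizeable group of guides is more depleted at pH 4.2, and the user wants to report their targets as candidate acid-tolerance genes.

**Background.** Dropout data arise because a strain with a costly knockdown divides fewer times than the rest of the pool. Its share of reads shrinks as the population doubles, so its log2 fold change reflects both its relative growth defect and the number of generations that have passed.

**Diagnosis.** When one arm runs for more generations than another, count floors, escapers and delayed repression can bend the relationship between their fold changes. Per-generation scores may then show false differences, and cyclic LOESS alignment of estimated strain doublings is a possible remedy. Here, however, every vessel was sampled at ten doublings. The arms are already matched, and their fold changes can be compared directly. Stronger depletion at low pH is reasonable evidence of a greater knockdown cost in acid. Aligning the arms would risk erasing part of that response.

**Action.** Use the conventional interaction analysis.

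1. Filter out guides that are scarce in the uninduced vessels.
2. Load the remaining counts into DESeq2 unaltered, and let it estimate size factors.
3. Specify ~ pH * induced, treating both as two-level factors, with pH 6.5 and no inducer as the baselines. No generation term is needed.
4. Extract the interaction using an effect threshold, for example lfcThreshold=1, and require adjusted P below 0.05. With this coding, the threshold is one log2 unit of differential depletion across the whole run.
5. Select guides with negative interactions, and favor targets for which independent guides agree.
6. Confirm that nontargeting controls have interactions close to zero. Mark guides at the count floor in both arms as unresolved.

**Reporting.** List the selected genes as candidate acid-tolerance genes, and state that both arms were harvested after ten doublings. Pooled scores describe fitness relative to the library, so follow up the principal candidates with single-strain growth measurements at each pH.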